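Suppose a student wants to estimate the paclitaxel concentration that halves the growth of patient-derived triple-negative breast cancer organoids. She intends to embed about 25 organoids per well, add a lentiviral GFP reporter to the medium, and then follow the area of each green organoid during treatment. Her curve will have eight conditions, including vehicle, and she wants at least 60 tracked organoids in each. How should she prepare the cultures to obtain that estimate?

Most people would first try plain Matrigel domes. Why would that leave her without a usable curve?

Set Matrigel hinders delivery of the vector, so almost no organoids would turn green. Each concentration would be represented by a few stray objects or none, even before the drug had done anything.

What should she do to label them after embedding?

She should mix Matrigel 1:1 with packed 0.5 wt% alginate microgels at 4 °C, seed, and set the gel at 37 °C for 5–10 minutes. An overnight exposure to a titrated dose of vector in the medium then labels about nine organoids in ten. Every condition, including vehicle, should use this same gel.

How many wells does the curve require?

She divides the organoids needed by the product of organoids per well and positive fraction. Starting conservatively at 0.8 gives 60/(25 × 0.8), or three wells per condition. She should seed 24 composite wells, record baseline areas once GFP appears, and fit growth relative to vehicle against concentration.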